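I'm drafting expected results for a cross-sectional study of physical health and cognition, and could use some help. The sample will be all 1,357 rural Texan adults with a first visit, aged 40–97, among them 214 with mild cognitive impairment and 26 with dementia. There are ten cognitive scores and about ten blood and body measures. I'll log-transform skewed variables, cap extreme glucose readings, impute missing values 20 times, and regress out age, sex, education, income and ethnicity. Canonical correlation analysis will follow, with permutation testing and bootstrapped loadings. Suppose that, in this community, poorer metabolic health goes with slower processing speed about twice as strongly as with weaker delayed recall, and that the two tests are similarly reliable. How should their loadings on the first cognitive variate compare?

A test's loading is its correlation with the cognitive variate. In canonical correlation analysis, this equals its correlation with the paired physical variate divided by the canonical correlation. Both tests share that divisor, so if the first physical variate mainly represents metabolic health, a twofold difference in adjusted association carries through to the loadings. Similar reliability means that measurement error weakens both about equally. The canonical weights need not follow this ratio, because they depend on overlap among the tests.

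Could the impaired participants produce the pattern by themselves? They would need to be extreme on both the cognitive and metabolic measures after adjustment. The 26 with dementia are only about 2% of the sample, while the 214 with mild impairment, about 16%, will overlap considerably with everyone else and belong to the community you are describing. Your transformations and glucose cap further limit leverage. Since you are supposing a community-wide relationship, including them may change its strength a little, but should not upset the comparison.

Expect processing speed and delayed recall to load in the same direction once both are scored so that higher means better, with speed's loading about twice as large. Values of roughly 0.8 and 0.4 would be an illustration, with poorer metabolic health accompanying worse performance on both.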